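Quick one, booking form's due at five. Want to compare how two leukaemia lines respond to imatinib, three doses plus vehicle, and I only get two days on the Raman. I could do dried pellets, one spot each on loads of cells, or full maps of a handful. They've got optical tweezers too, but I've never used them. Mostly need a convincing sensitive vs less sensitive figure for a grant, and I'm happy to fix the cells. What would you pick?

I'd pick one spot each on loads of fixed cells. That gives you dose-response distributions, whereas pellets hide cell variation, maps give too few cells, and tweezers would eat your two days in learning.

1. Treat both lines with matched vehicle and about 0.1, 1 and 5 µM imatinib for 24 hours, adjusting to bracket your IC50s. Prepare three independent experiments, giving 24 samples, with a parallel viability assay.

2. Fix in 4% formaldehyde for 10 to 15 minutes, wash well and refrigerate in PBS. Measure them settled on calcium fluoride or quartz, keeping all samples wet.

3. Aim for 30 cells per sample. At a minute each including finding them, that's 12 hours, so drop to 20 cells if needed and keep the replicates.

4. Start around 10 mW for 10 to 20 seconds at 532 nm, checking for damage on spare cells. Use an enlarged spot or quick averaged scan if available, to reduce variation from positioning.

5. Mix lines and doses across both days, so drift can't masquerade as sensitivity.

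For the figure, plot spectral change from each line's own vehicle against dose, showing replicate means, with viability alongside. On the form, put "single-cell point spectra, fixed cells in PBS, 532 nm, water-dipping objective, two days".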